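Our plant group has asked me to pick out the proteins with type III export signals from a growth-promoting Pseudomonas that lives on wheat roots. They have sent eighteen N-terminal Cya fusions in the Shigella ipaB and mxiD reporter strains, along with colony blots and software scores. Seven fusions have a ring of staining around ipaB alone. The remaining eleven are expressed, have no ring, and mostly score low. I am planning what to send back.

I can report seven signals now. Dropping the rest is tempting, but plates and predictors both overlook real substrates, so their agreement settles little. I do not know how many are hidden for this organism, and finding out means testing all eleven in broth.

My plan is to fractionate exponentially growing ipaB and mxiD cultures and run a Cya immunoblot of the cells beside medium concentrated roughly 25-fold. Each construct must pass two checks: cAMP receptor protein stays inside, and IpaD gets out of ipaB. Any failure, lost expression, or fusion in the mxiD medium means that I withhold a verdict.

Simply seeing a band will not satisfy me, as heavy expression plus concentration can produce a trace. I want the proportion exported, (S/c)/(S/c + P), taking S from the medium and P from the cells on unsaturated exposures. Here c is the medium lane's culture equivalent divided by the cell lane's. There is no proven threshold, so established secreted and retained fusions go on the same blots.

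Only a clear proportion exported by ipaB earns a place on the list. I will label each call by assay and explain that delivery into wheat cells remains untested.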